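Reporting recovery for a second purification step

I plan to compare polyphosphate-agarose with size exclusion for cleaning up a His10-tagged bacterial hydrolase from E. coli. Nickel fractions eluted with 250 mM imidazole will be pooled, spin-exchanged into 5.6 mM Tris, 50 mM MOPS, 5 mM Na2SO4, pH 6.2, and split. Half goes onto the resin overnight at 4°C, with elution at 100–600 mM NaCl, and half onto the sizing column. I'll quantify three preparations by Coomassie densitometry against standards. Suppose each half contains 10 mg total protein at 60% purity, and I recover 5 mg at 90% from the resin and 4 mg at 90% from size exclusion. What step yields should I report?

Start with the hydrolase entering each method: 10 mg at 60% purity is 6 mg. Anything lost on the nickel column or during spin exchange has gone before the split, so it affects overall yield but neither step yield.

On the resin, that 6 mg can escape in the flow-through and washes, precipitate, stay bound after 600 mM salt, or reach your pool. On the sizing column, it can adsorb, run as aggregate or fall in fractions you discard. All of those losses properly count against the method. The recovered pools differ in salt and volume, but electrophoresis and staining largely remove buffer effects, and you are measuring the same protein throughout. With bands in the linear range and volumes accounted for, its staining response largely cancels.

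The protein could also reach your pool intact but inactive after a night on polyphosphate at pH 6.2, which Coomassie would not reveal. Cold, mildly acidic buffer and moderate salt are usually tolerated, and nothing here suggests damage. Even substantial inactivation would leave the recovered mass unchanged, so it would matter only for a claim about activity yield.

Report hydrolase step yields of 75% for polyphosphate-agarose (5 mg × 0.90 = 4.5 mg, out of 6 mg) and 60% for size exclusion (4 mg × 0.90 = 3.6 mg, out of 6 mg), labelled as target-protein recovery by densitometry. Both raise purity from 60% to 90%, a 1.5-fold enrichment. The figures of 50% and 40% describe total-protein recovery.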